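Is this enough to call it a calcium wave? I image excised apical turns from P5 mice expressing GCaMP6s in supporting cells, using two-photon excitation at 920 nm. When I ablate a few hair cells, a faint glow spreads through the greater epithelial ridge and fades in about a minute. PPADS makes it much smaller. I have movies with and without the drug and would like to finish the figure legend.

First repeat the ablation in several GCaMP-negative littermates, with and without PPADS, matching age, turn, depth, power, gain and lesion size. Damaged cochlear epithelium can brighten without any indicator. That signal also lasts about a minute and falls with PPADS, so neither observation establishes calcium. Evidence for it is limited, so measure it on your rig. Claim calcium if your glow follows expressing cells and both its ΔF (F − F₀) and its drug-induced drop clearly exceed those in negative tissue. Until then, write "PPADS-sensitive fluorescence increase".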